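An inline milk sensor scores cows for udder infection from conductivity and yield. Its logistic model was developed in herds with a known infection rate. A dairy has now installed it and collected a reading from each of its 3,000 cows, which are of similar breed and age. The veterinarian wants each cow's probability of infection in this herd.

Readings x arise from a mixture of infected and uninfected cows. Bayes' rule gives odds(p) = L(x) × odds(t), where p is the model's prediction, t is training prevalence, L is the likelihood ratio, and odds(z) = z/(1 − z).

At local prevalence π, an unchanged L gives odds(q) = L(x) × odds(π). Dividing yields the corrected probability q:

odds(q) = odds(p) × odds(π)/odds(t).

It is tempting to guess π, compute every q, replace π with their mean and repeat. This is expectation-maximisation. However, if milk temperature nudges conductivity upwards, the loop reads that as infection, raises every probability and feeds the error back. Bootstrapping reproduces the same bias. Averaging p once avoids feedback but stays anchored towards t.

Therefore π must come from reference diagnoses. Culture milk from randomly selected cows, ignoring their readings. Roughly 100 cows give ±10 percentage points. Insert the infected fraction above.

Because L may also have changed, improvement is not guaranteed. Plot predictions against culture results from additional cows, and recalibrate or retrain if they disagree.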